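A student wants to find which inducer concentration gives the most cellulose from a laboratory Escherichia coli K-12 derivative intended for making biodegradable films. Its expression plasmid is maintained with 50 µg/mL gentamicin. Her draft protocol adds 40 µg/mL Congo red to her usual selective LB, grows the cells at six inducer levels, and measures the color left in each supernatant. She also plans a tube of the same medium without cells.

**Question 1. What besides binding could remove color from her supernatants?**

Gentamicin can precipitate Congo red, probably because the two carry opposite charges. The precipitate spins down with the cells and would be scored as cellulose. The size of this loss is not established, but she can check it by incubating and spinning sterile dye medium with and without gentamicin. She should test her inducer likewise.

**Question 2. Will her cell-free tube correct the error?**

It will not do so reliably. Cells may change how much dye precipitates, and no calculation restores the soluble dye needed to distinguish one inducer level from another.

**Question 3. How should she run the experiment?**

She should keep gentamicin in the overnight, resuspend the pelleted cells in plain LB, and omit it from every assay tube, including controls. After growth from equal starting densities, she centrifuges and reads absorbance at 490 nm. Percent bound is 100 × [1 − (sample − dye-free culture)/cell-free dye medium], normalized to biomass if induction affects growth. Plating endpoint cultures with and without gentamicin will show whether plasmid loss is flattening the response.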